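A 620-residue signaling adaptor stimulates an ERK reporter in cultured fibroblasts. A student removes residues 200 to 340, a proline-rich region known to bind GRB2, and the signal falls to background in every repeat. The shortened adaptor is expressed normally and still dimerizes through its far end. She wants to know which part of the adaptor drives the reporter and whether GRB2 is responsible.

Begin with what the cloning does. It removes residues, draws the remaining parts together, and gives both flanks new neighbors. A dead mutant could therefore reflect missing sequence, missing distance, a disabled flank or mislocalization. All are compatible with repeatability, normal expression and distant dimerization, so only "this mutant is inactive" follows. Conformational change might disable a flank, but that is unproven, as is how often it happens. Each explanation must be tested through its predictions.

If the activity lives outside 200 to 340, a fragment lacking that interval may work. Hence, truncate one isoform progressively from both ends to find the smallest active piece.

If the big cut harmed a neighbor, gentler cuts should spare that neighbor unless they hit it directly. Hence, cover the interval and both flanks with contiguous deletions of 10 to 25 residues, subdividing those that lose activity.

Every reading includes background, so retained activity is (mutant − empty vector)/(wild type − empty vector), all measured together. Replicate scatter separates weak from absent activity. Short pieces may lose the antibody epitope, so tag them before comparing potency.

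It follows that an internal hit supports the original assignment, whereas a hit only in a flank that also works alone moves the assignment there. No hit leaves redundancy, spacing or folding, to be separated with fragments.

Even a small deletion changes both sequence and length. Hence, restore the length with scrambled or unrelated residues. Recovery implies a probable spacer, and continued failure implies that sequence probably matters. Different activities can need different things from one linker, so test each separately.

Finally, a responsible partner should bind the mapped segment. Disrupt several different contacts with small mutations, ideally confirming lost binding in the fibroblasts. Persistent signaling counts against that partner without naming another.

Accept the map once the required segment lies inside the smallest active fragment, replacements are tested, and fragments retain the original cell specificity. This reasoning assumes separable parts, so use surface substitutions within compact folds.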